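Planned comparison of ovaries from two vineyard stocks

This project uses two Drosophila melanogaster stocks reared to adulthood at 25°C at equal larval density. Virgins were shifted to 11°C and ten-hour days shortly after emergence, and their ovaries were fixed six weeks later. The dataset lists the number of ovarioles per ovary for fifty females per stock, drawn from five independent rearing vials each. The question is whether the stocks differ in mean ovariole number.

Had the outcome been yolk presence, week six alone would be a poor measure of arrest. In such cold-held females, yolk comes early, recedes near week three and returns without warming, which calls for serial sampling of each stock. Our outcome is ovariole number, which is established before eclosion and does not follow those changes.

The single collection is therefore sufficient. Counts will include all ovarioles, yolky or otherwise, and will be averaged within females and then within vials. Stocks will be compared by Welch's t-test on vial means, with a 95% interval for the difference.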